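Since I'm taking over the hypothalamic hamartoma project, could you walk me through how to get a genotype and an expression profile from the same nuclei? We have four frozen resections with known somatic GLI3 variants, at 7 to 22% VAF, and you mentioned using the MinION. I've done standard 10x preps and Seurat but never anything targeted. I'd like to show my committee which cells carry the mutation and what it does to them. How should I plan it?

I'd run standard 10x on nuclei, then amplify GLI3 from leftover unfragmented cDNA and sequence it on the MinION. Each read links the variant to a cell barcode, so genotypes become Seurat metadata.

Check feasibility first, because GLI3 is long and modestly expressed, and variants kilobases from the capture site may rarely be covered. Map each variant, choose 3' or 5' chemistry accordingly, and pilot a high-VAF specimen with a favourable position. Truncating variants may also lose transcript to nonsense-mediated decay. If heterozygous, expect 14 to 44% mutant nuclei, though you'll detect fewer.

For 3' cDNA, aim for 10,000 nuclei and use about 10 ng in a nested PCR between the Read 1 handle and primers upstream of the variant. Minimise cycles to limit chimeras, match barcodes to the short reads, and take a consensus per UMI. These permissive calls can still greatly overcall mutants, so also make a strict set requiring each barcode and UMI pair to appear in the short reads for GLI3. Check both against bulk VAF. Use empty droplets to estimate background and a specimen with a different variant as a negative control. One wild-type molecule doesn't make a nucleus wild type, since mutant cells carry both alleles.

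For the committee, show mutant allele fraction by cell type from strict calls, leaving sparsely genotyped types unresolved. Then compare expression within the types carrying the variant, using permissive calls for power and pseudobulk paired by patient. Check that strict calls agree in direction. With four patients, that comparison is exploratory.

If coverage is poor, try hybrid capture, or sort nuclei by NeuN and other markers for droplet PCR, which still identifies the mutant populations. Reserve tissue for that now.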